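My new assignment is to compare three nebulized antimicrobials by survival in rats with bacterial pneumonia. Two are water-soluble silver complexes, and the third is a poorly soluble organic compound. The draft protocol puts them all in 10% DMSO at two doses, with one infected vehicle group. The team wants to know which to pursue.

I should move both silver complexes into sterile water and leave only the organic compound in DMSO. My reason is that SCC1 and SCC22, in mice with Pseudomonas pneumonia, become less beneficial at higher doses in 10% DMSO, while in water they do as well or better. An interaction with the solvent is the likely explanation, with variation among runs possibly adding to the gap. The draft's vehicle group could not cancel such an interaction. Rats are a different model, so I take this as grounds to check before trusting a common solvent.

I need two concurrent infected shams, and each benefit will be treated survival minus that of the corresponding sham.

A combined ranking would first require one silver complex at both doses in both vehicles, with shams, in a single cohort given a single inoculum. Both confidence intervals for DMSO benefit minus water benefit would have to exclude a difference that changes our pick.

For now, I will rank the silver pair in water and assess the organic compound on its own.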